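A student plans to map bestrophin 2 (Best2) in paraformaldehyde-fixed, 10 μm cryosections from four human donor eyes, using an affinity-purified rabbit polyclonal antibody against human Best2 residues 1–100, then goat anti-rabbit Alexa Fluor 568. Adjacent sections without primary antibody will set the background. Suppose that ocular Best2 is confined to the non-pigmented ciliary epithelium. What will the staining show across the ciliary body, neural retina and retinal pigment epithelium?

An antibody molecule settling onto these sections meets proteins that have sat through a post-mortem delay, been cross-linked in place and been exposed by sectioning. Delay and fixation may weaken its epitopes, but will not move Best2 into another tissue. During incubation, it binds any accessible surface sufficiently like residues 1–100 of Best2.

That stretch lies in the highly conserved N-terminal region of the bestrophins, whose distinguishing sequences are mainly in their C-terminal tails. An antibody landing on non-pigmented ciliary epithelium finds Best2, while one landing on retinal pigment epithelium (RPE) finds Best1, which carries long runs of identical or similar sequence. Affinity purification against the immunogen retains antibodies to these shared epitopes, and once bound to Best1 they will survive the washes and recruit the secondary. Because Best1 is well expressed in RPE, even a modest cross-reactive fraction could give convincing staining. Best3 could also be recognised, but is a much less likely source of substantial signal here.

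On the adjacent control section, the secondary finds no primary on either protein and washes away, so the Best1 signal will appear specific. RPE lipofuscin will also glow in this channel and may obscure weak staining, but its granules appear in both sections and can be recognised as background.

The likeliest result is therefore basolateral staining of the non-pigmented ciliary epithelium, plus basolateral RPE staining above background, with little in the neural retina. The RPE signal would be Best1, falsely suggesting a second site of Best2 expression in the donors. The student should use an antibody against a divergent Best2 C-terminal sequence, test it on similarly fixed cells expressing each bestrophin separately, and confirm the distribution by BEST2-specific in situ hybridisation.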